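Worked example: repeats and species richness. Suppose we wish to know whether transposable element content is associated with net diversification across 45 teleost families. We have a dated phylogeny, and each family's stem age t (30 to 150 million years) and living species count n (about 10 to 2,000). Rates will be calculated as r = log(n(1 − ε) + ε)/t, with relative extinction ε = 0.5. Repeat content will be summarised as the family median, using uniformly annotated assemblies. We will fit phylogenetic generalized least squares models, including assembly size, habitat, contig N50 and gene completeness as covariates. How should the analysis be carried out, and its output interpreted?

The formula is the appropriate method-of-moments estimator for stem ages, provided the logarithm is natural. A family of 200 species aged 80 million years gives ln(100.5)/80, or about 0.058 per million years. The extremes allowed here are roughly 0.01 and 0.23.

If the analysis gave a misleading answer despite sound assembly covariates, the first place to look would be the division by age. The numerator varies about fourfold and age fivefold, so young families can score highly even if richness has stopped tracking time. To create a false association, however, repeat content would also have to vary substantially with stem age after phylogenetic correction. Nothing given suggests that, and plotting repeats against age will check it.

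The fixed extinction fraction is a smaller concern. Moving ε from 0 to 0.5 subtracts about 0.6 to 0.7 from every numerator, which should leave the ranking largely intact. Finally, repeats contribute to assembly size, so including both may widen the uncertainty and changes the question to whether repeats matter at a given genome size. Fitting with and without size makes that distinction visible.

The analysis can proceed as planned. Prune the dated tree to one tip per family, calculate r, and regress it on median repeat content and the covariates, logging assembly size and N50 and estimating Pagel's λ. Use log r if the residuals are skewed, inspect collinearity and influential families, and repeat with ε of 0 and 0.9. Report the repeat coefficient with its confidence interval, for example per ten percentage points of repeat content. A stable positive coefficient means that repeat-rich families have higher average net diversification, given the covariates and shared ancestry, and a negative one means the reverse. Neither establishes causation or separates speciation from extinction. With 45 families, an interval spanning zero may still allow a modest association.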